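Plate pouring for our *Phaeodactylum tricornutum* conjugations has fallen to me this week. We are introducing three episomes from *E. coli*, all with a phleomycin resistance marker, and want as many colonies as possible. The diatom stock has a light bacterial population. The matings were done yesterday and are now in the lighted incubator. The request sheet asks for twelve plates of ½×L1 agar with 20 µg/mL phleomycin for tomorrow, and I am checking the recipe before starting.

Would LB help here? It matters when diatoms are being grown for mating, since 5% LB in that agar roughly doubles both the harvest and the exconjugants per cell, even with a few bacteria present. But these cells were mated yesterday. My plates will only select the ones that received an episome, so there is no pre-growth left to improve. The sheet is right as written. I will pour ordinary ½×L1 with 20 µg/mL phleomycin, spread the recovered cells tomorrow and look for colonies after 7–10 days.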